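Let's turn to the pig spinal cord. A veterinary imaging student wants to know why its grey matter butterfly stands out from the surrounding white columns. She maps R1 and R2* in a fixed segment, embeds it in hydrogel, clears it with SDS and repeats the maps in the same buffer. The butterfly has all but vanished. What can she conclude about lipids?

She can't conclude much yet, because cleared tissue can swell to around triple its volume, even though she returned it to buffer. That water dilutes everything left behind. She should shrink the segment in 47.5% thiodiethanol, check that both tissues are near their starting volumes, and scan again. For each medium, divide the remaining white-minus-grey difference by the original difference, and report both fractions. Will the butterfly reappear? It may in part, but the evidence is thin and comes from aged human brain, so she must measure it. Remember that the solvent changes relaxation too.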